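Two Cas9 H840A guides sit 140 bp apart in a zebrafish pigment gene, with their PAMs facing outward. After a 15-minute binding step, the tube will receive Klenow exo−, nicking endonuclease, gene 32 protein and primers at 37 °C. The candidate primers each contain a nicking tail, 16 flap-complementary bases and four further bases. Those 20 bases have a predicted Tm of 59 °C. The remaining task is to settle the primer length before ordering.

Accepting 59 °C credits the second priming event with 16 pairs it probably cannot form. Suppose Klenow halts at the opposite Cas9, as is inferred. The first copy then omits that flap sequence, so usable length equals matching length minus 16. Here, 20 − 16 = 4 bases, further destabilized by gene 32 protein. Exponential growth consequently depends on the 3′ overhang. Extend it until its separate nearest-neighbor Tm exceeds 50 °C, giving 16 plus roughly 15–25 matching bases. A length series can check this empirical cutoff at your locus.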